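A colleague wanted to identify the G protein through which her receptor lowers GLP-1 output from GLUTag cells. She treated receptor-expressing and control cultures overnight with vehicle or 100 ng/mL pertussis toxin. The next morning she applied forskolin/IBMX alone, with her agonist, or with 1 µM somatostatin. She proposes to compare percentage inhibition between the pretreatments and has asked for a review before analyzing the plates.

Her blocker is pertussis toxin, which leaves forskolin/IBMX-evoked secretion intact in control GLUTag cells. That stimulus becomes misleading with the Gq inhibitor YM-254890, which suppresses the response by itself and makes 300 nM PMA the better starting stimulus. None of her wells received YM, so her design is sound.

She should proceed, calculating inhibition against the forskolin/IBMX-only wells from the same pretreatment. Loss of somatostatin's inhibition will confirm that the overnight treatment worked. If her agonist's inhibition also weakens across independent experiments, she can take that as evidence for Gi/o involvement.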